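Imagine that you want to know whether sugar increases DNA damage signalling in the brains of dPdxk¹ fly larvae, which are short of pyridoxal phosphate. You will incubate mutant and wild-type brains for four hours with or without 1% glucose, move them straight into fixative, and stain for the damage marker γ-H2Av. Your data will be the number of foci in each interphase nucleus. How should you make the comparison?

Some of you will remember that this mutant, in this much glucose, causes trouble when we collect metaphases. About two fifths of its mitotic cells keep their spindles despite colchicine. In that experiment we check the arrest by tubulin staining and, if spindles survive, add tyrosine to reduce their number.

Now look at what we are counting today. These are interphase nuclei, in brains that go directly from medium to fixative. We give no colchicine, and nothing in the measurement requires a cell to lose its spindle. There is no arrest to verify, so tyrosine would be an extra ingredient with no job to do.

Handle the four groups side by side, stain them together, and image them with the same settings. Count foci on coded images, take an average for each brain, and treat the brain as your replicate. Then ask whether glucose raises the count more in the mutant than in the wild type. The ordinary staining protocol suits this question, so run it as planned.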